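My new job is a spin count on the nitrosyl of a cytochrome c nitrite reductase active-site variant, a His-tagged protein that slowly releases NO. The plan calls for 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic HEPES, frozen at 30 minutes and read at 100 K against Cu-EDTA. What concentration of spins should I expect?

This product loses its ligand, and the means of remaking it are rationed. Anything like that stays abundant only while replacement keeps pace, and replacement falters as its fuel is used up.

My fuel is two equivalents of dye, drained a little with each NO that escapes. So I won't see 60 µM. For this system the known yield is a third to a half, or roughly 20–30 µM, which I could easily misread as mostly dead protein. Variants can also need over an hour to accumulate the nitrosyl, probably because the reduction is drawn forward by slow loss of the proximal ligand.

To approach 60 µM, I need to reverse the dissociation with excess NO once reduction is under way. At 30 minutes I'll freeze one portion, then give the rest about 30 equivalents of DEANO, 1.8 mM, from an anaerobic alkaline stock. That stays capped for another hour before freezing. After correcting for dilution, I expect two to three times the signal.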